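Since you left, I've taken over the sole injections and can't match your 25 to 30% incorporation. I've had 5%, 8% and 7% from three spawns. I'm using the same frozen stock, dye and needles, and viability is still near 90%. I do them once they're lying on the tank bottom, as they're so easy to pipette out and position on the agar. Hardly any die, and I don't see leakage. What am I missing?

You're most likely injecting too late. Sole lying on the bottom are already well into metamorphosis, and by then the gonad is probably past the brief stage when it attracts and takes in donor cells. Older fish are also hardier, which fits your low mortality.

1. Inject at the onset of metamorphosis, while they are still swimming. Early eye migration is fine. For Senegalese sole, that is about 10 days after hatching and 5.2 mm at 22°C, and later in cooler water. Check daily and go by morphology and length, since spawns develop at different rates. Don't go for the youngest you can inject, as incorporation is poor in early pelagic larvae too.

2. Confirm it by splitting the next spawn into early pelagic, first eye movement and settled groups. Keep the dose and scoring interval the same, and aim to score 40 or more per group, about three weeks after injection. If the middle group wins clearly, you have your answer. The exact peak is uncertain, so you can then try a day or two either side.

3. Adapt the handling to smaller larvae. Collect them in a beaker or wide-bore pipette, anaesthetise a few at a time in buffered MS-222, and keep them wet on the agar. Survival should still be good at this stage, but inject extra while you get used to handling them.

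If all three groups stay low, check delivery next. Look at ten larvae under fluorescence straight after injection and again the next day. The cells should be in the body cavity, and injections into the gut are easy to miss because nothing visibly leaks. Cells also settle in the needle, so mix before loading and reload often.

If delivery is good, look at the suspension and the scoring. Viability of 90% doesn't tell you how many cells are spermatogonia, and vials from more mature males may contain few. Count the large round cells, and try another donor or Percoll enrichment if they are scarce. Keep some labelled cells to check brightness too, because weak staining can make colonised fish look negative.

I'd change only the stage first, as it will probably recover most of the gap.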